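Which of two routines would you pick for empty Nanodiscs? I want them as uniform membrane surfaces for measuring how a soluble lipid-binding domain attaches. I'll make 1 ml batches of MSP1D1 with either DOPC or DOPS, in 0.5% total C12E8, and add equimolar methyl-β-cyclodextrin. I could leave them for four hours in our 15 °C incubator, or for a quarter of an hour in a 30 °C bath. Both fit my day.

Best answer: The choice looks like a simple trade of time against temperature, but that trade only works if the process stays open for the whole incubation. When a reagent swiftly removes what lets building blocks shuffle about, the outcome may be largely decided early. What counts then is how fast they can move during that short interval.

Your cyclodextrin takes up detergent quickly, and lipid exchange probably needs warmth to match it. The explanation is tentative, but the outcome for these empty discs is known: cooler assembly gives a lower, wider peak that elutes earlier. You would have fewer well-formed discs, and a mixed population could blur your estimate of how many domains bind to each.

Take the 30 °C bath. Both lipids are well above their phase transitions at 15 °C, yet this doesn't secure good assembly with cyclodextrin, and you shouldn't count on extra hours to compensate. At 30 °C, yield levels off in about 10 minutes.

Start near 33 lipids per MSP1D1 for DOPC, and titrate around that for DOPS. Let the mixture warm for 5 minutes, add cyclodextrin to 9.3 mM in a single shot, and mix straight away. After 15 minutes, chill it, clear it at 100,000 × g for 20 minutes, and collect the disc peak from a cold column.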